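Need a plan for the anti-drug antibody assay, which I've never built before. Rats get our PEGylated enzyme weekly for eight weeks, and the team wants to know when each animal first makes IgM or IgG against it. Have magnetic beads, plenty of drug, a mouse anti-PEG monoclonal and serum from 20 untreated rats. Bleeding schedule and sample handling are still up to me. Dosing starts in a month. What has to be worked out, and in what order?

Settle the bleeds first, since you can finish the assay while samples sit frozen.

1. Schedule two baseline bleeds, days 3, 5 and 7, then weekly bleeds just before dosing and one two to four weeks after the last dose. Take about 100 µL, within your approved limits, and freeze serum aliquots at −80°C.
2. Order isotype-specific anti-rat IgM and IgG detectors. Your monoclonal needs an anti-mouse detector and won't validate these, so also make rat IgM and IgG control beads and, ideally, immunize spare rats now.
3. Couple drug, unmodified enzyme, an unrelated PEGylated protein and albumin to separate beads, confirming PEG with the monoclonal. Read by PE fluorescence, or HRP in separate wells if you only have a plate reader.
4. Test serum at 1:20 to 1:200 in PBS with 1% BSA. Avoid Tween, which competes for anti-PEG antibodies.
5. Compare early immune and untreated sera with and without heating (56°C for 30 minutes, before dilution). Complement may block the detector and make onset look late, even when strong controls work. The benefit varies between assays and heat can damage IgM, so heat all samples only if it better separates weak positives from negatives.
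6. Run the 20 untreated sera, prepared the same way, on three days, setting each isotype's cutoff at mean plus 1.645 SD of log signals, excluding outliers.
7. Spike the monoclonal into serum with expected trough drug levels to measure sensitivity. If drug masks it, add acid dissociation, checking that IgM survives.
8. Confirm positives by competition with excess free drug.

Define onset as the first confirmed rise over that rat's baseline, since some may already have anti-PEG antibodies.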